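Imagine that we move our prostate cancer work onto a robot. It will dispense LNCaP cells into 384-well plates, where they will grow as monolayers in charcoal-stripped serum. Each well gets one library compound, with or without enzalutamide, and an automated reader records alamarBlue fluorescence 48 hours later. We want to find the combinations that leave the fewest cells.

Each number comes from cells reducing a dye, so it reflects their activity as well as their abundance. Enzalutamide raises that signal dose-dependently in androgen-deprived LNCaP monolayers, even though DNA and ATP stay flat or slip slightly. Your enzalutamide reference wells will look fuller than they are, and a compound that merely cancels the rise could pass for a hit.

So have the robot lyse the cells and add PicoGreen. Express each combination's DNA relative to vehicle and to each drug alone. Pick your hits from DNA, and cross-check them with ATP.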